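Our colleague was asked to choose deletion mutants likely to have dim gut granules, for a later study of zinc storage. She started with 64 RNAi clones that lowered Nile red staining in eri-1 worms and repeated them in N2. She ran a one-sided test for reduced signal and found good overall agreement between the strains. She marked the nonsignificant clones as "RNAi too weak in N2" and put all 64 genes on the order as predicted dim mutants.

Hold the order, because her test cannot distinguish a faded effect from strong brightening. Many hits weaken outside an enhanced strain, but a few can reverse despite good overall agreement. Recalculate log2(knockdown / same-strain empty vector) with two-sided confidence intervals, and independently repeat genes whose intervals fall on opposite sides of zero in the two strains. For these, dilute the RNAi bacteria with empty-vector bacteria in eri-1. Brightening would suggest that knockdown depth sets the direction. Otherwise, compare intestinal with neuronal knockdown. List those mutants as "direction unknown" until they have been stained.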